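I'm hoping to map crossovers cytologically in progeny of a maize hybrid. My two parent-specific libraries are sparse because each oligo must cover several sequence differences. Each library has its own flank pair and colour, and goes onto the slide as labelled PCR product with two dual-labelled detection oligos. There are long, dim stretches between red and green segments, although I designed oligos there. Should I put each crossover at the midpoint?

**Accepted answer:** Brighten those stretches before assigning positions. Each amplified library places both strands on the chromosome, so your two secondaries leave half its flank sites empty. Add their reverse complements, also dye-labelled at both ends, making four per colour and eight altogether. Melt them with the probes and run a single hybridization. Annealing between secondaries should not erase the benefit. The gain is not established for every preparation, so confirm it beside your old mix with unchanged camera settings. Then report each crossover as the interval between confidently coloured segments.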